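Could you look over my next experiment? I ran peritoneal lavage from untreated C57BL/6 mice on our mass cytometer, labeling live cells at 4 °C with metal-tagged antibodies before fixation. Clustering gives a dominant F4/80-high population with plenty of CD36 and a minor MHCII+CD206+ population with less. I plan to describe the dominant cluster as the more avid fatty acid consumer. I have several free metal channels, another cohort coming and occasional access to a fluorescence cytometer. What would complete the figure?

Hold that description, because your minor cluster probably takes up more per cell. In naive peritoneum, MHCII+CD206+ macrophages accumulate more BODIPY C16 than the larger residents despite weaker surface CD36. Metal tags share the limitation of fluorescent ones here: on chilled, intact cells, antibodies reach only exposed receptor. MHCII-high cells display more CD36 within 20 minutes at 37 °C.

First, spend your free channels on CPT1A, SDHA, ACC1 and G6PD. Fix, permeabilize and stain for two hours at 4 °C with Fc block, after validating the conjugates. Keep both CD206 and MHCII for gating. Expect the catabolic pair, CPT1A and SDHA, to favor the minor cluster, and the anabolic pair to favor residents.

Second, consult available expression data. Cd36 and its regulator Pparg run higher in MHCII+ peritoneal macrophages. When enzymes and transcripts agree, prefer their prediction to the surface signal.

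Third, book the fluorescence cytometer for the decisive measurement. Give one million cells 20 minutes at 37 °C in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After two washes in cold buffer with BSA, add viability and surface stains and acquire straight away. Estimate the gap from within-mouse pairs.

Fourth, label CD36 on cells held cold and on cells warmed for those same 20 minutes. For each cluster, calculate (warm − background)/(cold − background). Anything above one suggests that your original protocol understates available receptor. Pooling clusters would let residents swamp the change.

Fifth, inspect the mitochondrial dyes. The high-uptake cells should have greater potential with similar mass, which fits more active catabolism.

In the legend, treat internalization as a possible explanation. You would need blockade or deletion to credit CD36, and a separate assay to claim oxidation. Recheck the order if you move to inflamed mice or another tissue.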